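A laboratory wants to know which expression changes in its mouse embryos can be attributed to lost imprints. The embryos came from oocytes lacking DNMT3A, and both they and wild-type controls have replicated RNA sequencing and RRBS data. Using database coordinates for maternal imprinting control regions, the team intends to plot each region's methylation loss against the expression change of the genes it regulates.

One methylated and one unmethylated allele give (100 + 0)/2 = 50% methylation. Without the imprint, this approaches zero. That contrast holds throughout the true region, wherever the database draws its edges.

RRBS samples only scattered fragments. If n imprinted CpGs are covered inside the listed intervals and m outside, strict overlap keeps n/(n + m) of the evidence. When coverage falls mainly in a gap, that fraction approaches zero, leaving an expression change apparently unexplained. Conversely, adding k unchanged CpGs multiplies the measured loss by (n + m)/(n + m + k), so blind padding fails too.

Boundaries must therefore follow the contrast. Plot all covered CpGs in the intervals, gaps and 1–2 kb flanks. Merge or extend through adjoining runs showing it across replicates, stopping when it or coverage ends. Fix those limits, then average 100 × methylated/total reads over all CpGs with at least 20 reads in every embryo. Plot control minus mutant against expression, reporting both original and revised values.

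Empirical support is limited, and selecting on contrast can inflate it, so check influential revisions in separate embryos.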